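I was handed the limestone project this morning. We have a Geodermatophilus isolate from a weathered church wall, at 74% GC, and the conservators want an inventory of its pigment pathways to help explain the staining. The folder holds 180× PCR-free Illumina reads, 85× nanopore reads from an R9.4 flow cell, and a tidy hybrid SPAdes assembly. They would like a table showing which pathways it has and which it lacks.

Short reads can cover parts of a very GC-rich genome poorly, however good their average depth. SPAdes makes its graph from them and uses long reads chiefly to choose paths through it, so an entire pigment operon could be missing from my folder's assembly. BLAST would never reveal that. The shortfall could exceed a tenth of the genome, although the evidence is thin, labs disagree, and hybrids between 30% and 68% GC can be almost whole. I need to measure it here.

My priority is therefore a Canu assembly from the nanopore reads only. I will repeat it on subsets to see whether length and contiguity level off, which might take around 70×.

These are older reads, so I will polish with Pilon and the Illumina data. Otherwise, indels could hide real clusters and create false ones. With R10.4 at 40× or above, this would matter little. Wherever short reads fail to map uniquely, I cannot trust a frameshift.

Next I will calculate (long-read length − hybrid length) / hybrid length and align the assemblies, setting aside contaminants and duplicated contig ends. Additional sequence with ordinary nanopore depth and scant Illumina depth would point to library bias.

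I will annotate both versions, because either can miss a call, and pair the clusters by DNA alignment, since frameshifts obscure protein matches. Anything split or sitting at a contig end gets flagged before I count.

For each pathway still missing, I will map the raw long reads to a relative that carries it. Coverage from end to end means it is there. No coverage specific to the cluster, preferably with reads linking its two flanks, supports a real absence.

My table will say "absent" only where those reads and the long-read assembly agree. Other negatives will read "not detected in this assembly", with the assembler named.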